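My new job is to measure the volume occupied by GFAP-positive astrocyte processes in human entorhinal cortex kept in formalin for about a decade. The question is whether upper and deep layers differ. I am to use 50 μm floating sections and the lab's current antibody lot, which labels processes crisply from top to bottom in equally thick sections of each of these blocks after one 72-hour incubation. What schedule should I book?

These volume estimates come from thresholding fluorescence in a series of optical planes, so a process counts only if it is labeled well enough to rise above background. I therefore need good staining at every depth that I sample.

In human brain fixed for years, that can fail. Some antibodies and samples give a dim stain, or one confined to the faces of the section, after the first incubation. I would then give another section one or two additional 72-hour rounds of fresh primary at normal dilution before the secondary, because this improves labeling and can save material that looks useless.

Here, though, a single incubation already labels the whole thickness. That holds for the same blocks, the same section thickness and the same antibody lot that I will use. There is no missing interior to recover, and two more rounds would add six days and triple the primary I consume. The ordinary procedure fits.

I will start by leaving the sections in PBS under the 30-watt ultraviolet lamp for 18–24 hours, since autofluorescence could otherwise pass my threshold. Next comes GFAP antibody at our established dilution in PBS with 0.3% Triton X-100 and 2% horse serum, for 72 hours at 4 °C. One section will go through without primary, as usual. Afterward I will wash, apply the secondary, wash again and mount.

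At the confocal I will collect stacks from upper and deep layers with matching settings. I will apply the same threshold rule to all of them and divide the positive volume by the tissue volume sampled, comparing layers within each donor.

I will book the lamp for Monday, start the single primary incubation on Tuesday, and apply the secondary on Friday.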